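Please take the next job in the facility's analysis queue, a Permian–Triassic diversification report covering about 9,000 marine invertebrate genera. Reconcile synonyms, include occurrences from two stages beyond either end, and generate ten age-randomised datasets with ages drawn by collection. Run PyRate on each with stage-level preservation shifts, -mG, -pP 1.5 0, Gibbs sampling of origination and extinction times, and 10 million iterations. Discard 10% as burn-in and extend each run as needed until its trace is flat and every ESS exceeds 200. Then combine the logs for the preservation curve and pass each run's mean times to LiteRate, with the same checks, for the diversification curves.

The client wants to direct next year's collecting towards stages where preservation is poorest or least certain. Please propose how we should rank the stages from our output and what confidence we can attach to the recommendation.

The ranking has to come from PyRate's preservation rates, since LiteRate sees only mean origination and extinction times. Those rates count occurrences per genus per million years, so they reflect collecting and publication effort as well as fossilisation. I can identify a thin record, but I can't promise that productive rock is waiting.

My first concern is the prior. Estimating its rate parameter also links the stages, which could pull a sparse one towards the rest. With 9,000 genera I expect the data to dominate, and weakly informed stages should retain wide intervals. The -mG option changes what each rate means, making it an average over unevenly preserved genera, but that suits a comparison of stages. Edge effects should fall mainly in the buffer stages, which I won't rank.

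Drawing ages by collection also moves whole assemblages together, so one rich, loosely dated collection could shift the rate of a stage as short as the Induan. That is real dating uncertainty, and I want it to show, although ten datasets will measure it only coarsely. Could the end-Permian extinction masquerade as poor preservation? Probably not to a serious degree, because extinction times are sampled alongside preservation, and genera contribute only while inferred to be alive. If two runs disagree, though, how would I know that their ages were responsible? Each dataset gets one chain, so dating and sampler behaviour are confounded. With some 18,000 origination and extinction times plus -mG, a chain might remain in one region while showing a flat trace and a high ESS. I cannot say that this will happen, but pooling such runs could send collectors after a computational artefact.

Before combining logs, I'll overlay the replicates' preservation rates stage by stage and run long independent chains on identical ages for the most divergent datasets. Disagreement on identical ages means nonconvergence. In that case I'll rerun without -mG, repeat the comparison and tell the client that the simpler model ignores differences among genera.

Only runs that pass will be pooled. I'll rank poor preservation by median rate and uncertainty by relative interval width, giving each stage's probability of being in the bottom three. Consistently low stages will then deserve reasonable confidence, but I'll attach none before the chains agree.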